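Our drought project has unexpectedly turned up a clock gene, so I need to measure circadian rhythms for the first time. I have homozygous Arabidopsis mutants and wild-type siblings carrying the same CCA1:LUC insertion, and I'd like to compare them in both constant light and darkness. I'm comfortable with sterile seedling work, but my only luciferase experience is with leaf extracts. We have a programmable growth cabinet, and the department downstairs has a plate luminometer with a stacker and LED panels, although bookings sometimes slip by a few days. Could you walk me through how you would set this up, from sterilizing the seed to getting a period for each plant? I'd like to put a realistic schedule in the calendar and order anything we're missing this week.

Allow three weeks to your first periods, and eight for two runs per condition. Order potassium D-luciferin, white 96-well plates and clear sealing film. Living seedlings need only luciferin to glow.

Sterilize as usual, sow on MS agar with 3% sucrose and chill for three days. Grow for seven days at 22 °C in 12 h light and 12 h dark. Late on day 10, transfer seedlings singly onto 200 µl of the same medium, interleaving 48 per genotype on each plate. Add 15 µl of filter-sterilized 5 mM luciferin, seal and prick each well.

Read hourly for six days, starting dark runs at that same dusk, and separate light runs the next dawn under about 20 to 30 µmol/m²/s of red plus blue. Ask for a minute or two of darkness before reads so chlorophyll afterglow fades. Since bookings slip, sow backups every three days and transfer only once the reader is free. Extra light/dark cycles in the wells can weaken and delay rhythms in darkness. Whether light runs suffer too is uncertain, so test before letting those plates wait.

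Fit each trace with FFT-NLLS in BioDare2, omitting the first 24 h and keeping relative amplitude errors below 0.6. Report failed and excluded fits for each genotype. Expect wild type near 24 h in light and longer in darkness. CCA1:LUC damps quickly in the dark, so run light first, and cross in CCR2:LUC if darkness gives fewer than three peaks.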